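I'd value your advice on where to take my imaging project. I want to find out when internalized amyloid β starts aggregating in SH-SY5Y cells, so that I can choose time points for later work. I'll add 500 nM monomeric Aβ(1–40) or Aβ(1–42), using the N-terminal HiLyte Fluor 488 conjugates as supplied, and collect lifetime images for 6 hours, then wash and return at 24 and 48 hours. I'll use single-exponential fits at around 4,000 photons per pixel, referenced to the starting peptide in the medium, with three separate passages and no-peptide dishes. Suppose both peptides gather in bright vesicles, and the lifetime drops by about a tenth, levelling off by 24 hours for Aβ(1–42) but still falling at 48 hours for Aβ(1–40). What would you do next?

This readout works because dyes quench each other when peptides pack within a few nanometres. So could simply concentrating monomers in vesicles do the same? Free dyes would need roughly millimolar concentrations to lose a tenth of their lifetime, thousands of times your 500 nM. Even a hundredfold accumulation gives 50 µM, with molecules roughly 30 nm apart, and Aβ in an acidic vesicle would be expected to aggregate well before reaching millimolar levels. Bright vesicles therefore don't worry me, and I'd read the drop as peptide self-association. Your 4,000 photons give roughly 2% precision per pixel at best, enough to resolve it, especially after averaging.

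I'd go ahead and choose time points, treating Aβ(1–42) as levelling off sooner. Take the onset from the first sustained departure from baseline in your 6-hour series, and add 9, 12 and 18 hours to fill the gap. For later work, use an early baseline, 6, 12 and 24 hours for Aβ(1–42), and add 48 and 72 hours for Aβ(1–40), which is still changing.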